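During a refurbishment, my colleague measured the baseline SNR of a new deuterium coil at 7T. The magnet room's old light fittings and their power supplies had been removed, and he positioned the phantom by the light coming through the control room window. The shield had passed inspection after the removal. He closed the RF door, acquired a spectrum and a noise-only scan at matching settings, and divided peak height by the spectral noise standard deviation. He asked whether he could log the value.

He can log it as measured. Lighting can compromise a deuterium baseline when drivers stay energised behind an ordinary off switch. Because that noise persists whether the lamps are lit or dark, exposing it requires a reference taken with the lighting breaker off.

Here the fittings and supplies were physically gone, leaving no lighting electronics to isolate. His usual calculation is appropriate, and no additional breaker test is needed. He should record the room's condition beside the value and check the noise again once the new lights are installed.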